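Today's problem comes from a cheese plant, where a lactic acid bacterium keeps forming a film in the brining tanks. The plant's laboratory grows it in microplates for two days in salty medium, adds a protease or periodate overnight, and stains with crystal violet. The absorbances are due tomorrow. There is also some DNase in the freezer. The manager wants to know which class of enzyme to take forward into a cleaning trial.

Suppose the protease wells come back darker. Would you tell the manager that protease feeds the film? You couldn't know that. Absorbance is roughly attached biomass times dye bound per unit biomass. Cutting proteins, or oxidising sugars with periodate, may leave a looser layer that stays put and takes up more dye.

And take that DNase out of the freezer. Extracellular DNA may hold even a two-day-old film together, and DNase can lower staining in salty spent medium. The evidence here is limited, and plenty of biofilms do yield to protease, so test this isolate with all three reagents.

Give each its own complete buffer control and cell-free blanks, and photograph the wells before dissolving the dye. Divide the blank-corrected treated absorbance by the blank-corrected control absorbance. A ratio below one gives you a candidate. Near one, check that the reagent works in that medium. Above one, count attached cells to separate extra biomass from extra dye binding.

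Finally, retest your candidate briefly on washed films, because a short cleaning cycle may behave differently from a night in broth.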